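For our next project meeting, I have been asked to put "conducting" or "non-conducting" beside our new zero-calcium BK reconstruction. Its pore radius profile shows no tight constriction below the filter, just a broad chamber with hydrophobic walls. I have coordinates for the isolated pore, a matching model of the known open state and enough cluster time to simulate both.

A quick run with the backbone fixed could wrongly earn the label "conducting", because it blocks the small helix movements that let this chamber shed water. Releasing them can cut current roughly tenfold. Evidence comes from few channels, so I will check ours directly. After restrained filling, both pores get at least 200 ns with neither protein position restraints nor voltage, extended until shape and hydration settle. I will then measure current in unrestrained replicas, writing "non-conducting after relaxation" only if current and hydration both sit well below the open control's.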